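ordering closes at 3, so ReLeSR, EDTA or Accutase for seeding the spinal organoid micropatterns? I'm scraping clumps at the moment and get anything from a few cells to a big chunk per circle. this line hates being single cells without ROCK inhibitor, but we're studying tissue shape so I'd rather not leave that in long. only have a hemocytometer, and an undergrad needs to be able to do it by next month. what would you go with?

I'd order Accutase, plus Y-27632 if you're low, and use the inhibitor only for seeding. Single cells can be counted on a hemocytometer and seed circles evenly, which makes this the easiest method to teach.

1. Start with cultures at 70 to 80% confluence. For your sensitive line, pretreat with 10 µM Y-27632 for an hour.
2. Rinse with calcium-free, magnesium-free PBS and add Accutase for 5 to 7 minutes at 37°C.
3. Pipette gently, dilute in medium, spin at 200 g for 4 minutes and resuspend with 10 µM Y-27632.
4. Count and seed. For the first run, compare 50,000, 100,000 and 200,000 live cells per cm² of well area. Slide the plate back and forth, since swirling piles cells in the middle.
5. After about two hours, gently wash off unattached cells without letting the patterns dry.
6. Remove the inhibitor about three hours after seeding, ideally a day before induction. Induce when most circles are at least half covered but still show bare matrix, since full circles tend to form domes instead of central protrusions. If they fill overnight, seed fewer cells.

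In that first run, choose the density that protrudes best on day three of induction. Also leave the inhibitor on one coverslip overnight. If early withdrawal causes heavy cell loss, use overnight exposure followed by 24 hours of recovery, seeding fewer cells to allow for the extra growth. Include your usual scraped clumps too, so you can check that single-cell seeding gives the same tissue shape.

If it doesn't, or the cells still die on withdrawal, fall back on 0.5 mM EDTA for about 5 minutes with a fixed number of pipetting strokes. That gives small clumps that usually survive without inhibitor, and you can estimate cell number by digesting an aliquot with Accutase. ReLeSR also gives clumps and is convenient for maintenance, but offers little over EDTA here. EDTA is cheap, so add it to today's order.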